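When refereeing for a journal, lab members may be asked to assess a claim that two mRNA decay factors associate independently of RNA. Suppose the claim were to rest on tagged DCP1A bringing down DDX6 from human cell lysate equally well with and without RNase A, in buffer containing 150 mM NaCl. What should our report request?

Such blots usually come from adding RNase directly to ordinary lysate, which can leave RNA-assisted binding intact. Some CERKL partners drop only when digested in high salt, and decay factors possibly do too.

1. Request lysate adjusted to 150, 450 and 600 mM NaCl, then digested with 100 µg/mL RNase A before immunoprecipitation, to test this.
2. Require matched undigested controls, to reveal losses from salt alone.
3. Request DDX6/DCP1A ratios, to correct for recovery. Loss needing both treatments means RNA-dependent at high salt.

Recommend revision before accepting the claim.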